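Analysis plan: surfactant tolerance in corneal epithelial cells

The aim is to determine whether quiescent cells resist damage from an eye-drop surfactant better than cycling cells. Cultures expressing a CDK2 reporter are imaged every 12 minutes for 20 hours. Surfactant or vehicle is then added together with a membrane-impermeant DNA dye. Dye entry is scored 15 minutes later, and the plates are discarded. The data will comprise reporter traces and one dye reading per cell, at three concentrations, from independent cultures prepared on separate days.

The standard analysis labels cells as quiescent or cycling before exposure and compares their survival. Its weakness is that, over a day or two of stress, many cycling cells can become quiescent and survive better, narrowing the apparent difference. Such experiments need continued CDK2 tracking, a separate class for the cells that switch, and a check in cells unable to become quiescent.

Here the outcome is read at 15 minutes. Stress-induced entry into quiescence takes hours, so the starting label still describes each cell when it is scored. We will therefore use the ordinary two-group comparison.

1. We will calculate the cytoplasmic-to-nuclear reporter ratio throughout the pretreatment recording and calibrate thresholds on these untreated traces.

2. Cells will be called quiescent if their ratio has remained at or below about 0.5 from three hours after their last anaphase, or throughout the recording if they never divided. Cells with rising or high activity will be called cycling. Those born too recently to classify will be counted and excluded. Labels will be assigned without viewing the dye channel.

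3. A cell will count as surviving if it remains attached and excludes the dye. The intensity cutoff will be set from vehicle and fully permeabilized controls. Detached cells will be counted as lost and also reported separately.

4. For each culture and concentration, we will calculate the surviving fraction of each group and subtract the cycling value from the quiescent value. We will do the same for vehicle wells to reveal any baseline difference.

5. We will report the mean vehicle-adjusted difference with its 95% confidence interval, treating independent cultures as the replicates.

A positive difference will indicate that quiescent cells better resist immediate membrane damage. A narrow interval around zero will argue against a meaningful advantage. Neither outcome will be extended to delayed death or regrowth.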